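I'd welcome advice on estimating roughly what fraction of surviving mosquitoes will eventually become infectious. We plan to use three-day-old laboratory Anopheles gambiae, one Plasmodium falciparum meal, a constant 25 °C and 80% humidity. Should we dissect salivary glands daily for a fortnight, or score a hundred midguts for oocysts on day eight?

Your second option substitutes a milestone for the destination, which can make success look commoner than it is. For that to happen, though, an appreciable share must drop out after the milestone. Heat causes just that in this pairing: above 28 °C established infections increasingly fail, until at 30 °C only around one oocyst carrier in seven ever has gland sporozoites. There, conversion needs its own estimate.

Your incubator will be at 25 °C, where that loss is essentially absent and nearly every carrier becomes gland-positive. Daily dissections would mostly tell you about timing, which you haven't asked for. Score the hundred midguts, and report the proportion with oocysts, with a binomial confidence interval, as your estimate.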